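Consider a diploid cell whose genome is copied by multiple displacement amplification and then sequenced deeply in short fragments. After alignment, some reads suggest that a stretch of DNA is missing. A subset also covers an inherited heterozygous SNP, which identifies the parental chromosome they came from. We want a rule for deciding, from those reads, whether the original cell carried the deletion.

A real deletion alters every copy of one haplotype, whereas an amplification chimera usually leaves intact copies. However, imperfect alignment occasionally relabels deletion reads as reference, so forbidding these loses roughly 30% of real events. Hence we permit one, while forbidding deletion reads on the other haplotype.

Assume real deletions are independent of depth and surviving errors fade with support. Candidates with c supporting reads, per position with c phaseable reads, then follow T(c) = k1 + E(c), with E(c) = k2·exp(−k3(c−2)). Fit nonnegative parameters per cell, and take the least threshold giving ΣE/ΣT < 0.1, summing upward.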